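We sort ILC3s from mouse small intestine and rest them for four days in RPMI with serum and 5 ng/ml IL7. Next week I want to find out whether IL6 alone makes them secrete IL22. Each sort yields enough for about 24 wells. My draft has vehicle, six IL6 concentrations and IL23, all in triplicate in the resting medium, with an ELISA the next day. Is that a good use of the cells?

Your resting medium carries IL7 into every well, so none tests IL6 alone. IL7 can boost IL6-induced IL22 while leaving vehicle wells quiet. That finding rests on a single T cell line, but ILC3s deserve a direct check.

Trade some doses for an IL7-free arm. Wash the cells well and make up all stimuli without IL7. Plate vehicle, 10 ng/ml IL6, 50 ng/ml IL6 and 10 ng/ml IL23, each with either zero or 5 ng/ml IL7. Triplicates still total 24 wells. Keep the lower IL6 dose, as a saturated response can mask enhancement.

At 24 hours, collect supernatants and count live cells. For each dose, calculate (both cytokines − IL7 only) − (IL6 only − vehicle). A positive value across sorts supports synergy, provided it persists per live cell and the IL23 response survives withdrawal.

Should the deprived cells decline, harvest earlier, or retain minimal IL7 and call the result conditional on it. A one-day assay could miss later enhancement, and washing may not undo four days of priming.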